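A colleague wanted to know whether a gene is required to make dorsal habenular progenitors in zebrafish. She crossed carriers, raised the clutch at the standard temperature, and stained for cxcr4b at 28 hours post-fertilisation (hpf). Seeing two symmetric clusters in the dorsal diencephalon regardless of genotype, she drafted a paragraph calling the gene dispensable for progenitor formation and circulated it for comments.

The draft goes beyond the images. Symmetric clusters at this age chiefly represent pineal projection neurons and may survive complete habenular loss. Normal habenular expression has barely started, appearing first in a few cells on the left.

For now, she should write, "Epithalamic expression, probably pineal, is preserved, and habenular progenitor formation is undetermined." To settle it, she should examine cxcr4b near 36 hpf, distinguishing each habenula anatomically from the pineal and requiring reliable signal in stage-matched siblings. She should then verify the outcome with habenular brn3a at 48 hpf.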